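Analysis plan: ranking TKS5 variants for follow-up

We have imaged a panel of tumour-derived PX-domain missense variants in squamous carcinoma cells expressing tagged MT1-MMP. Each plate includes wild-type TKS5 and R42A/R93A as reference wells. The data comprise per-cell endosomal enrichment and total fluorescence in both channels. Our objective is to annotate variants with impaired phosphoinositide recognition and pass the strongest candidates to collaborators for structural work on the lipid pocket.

Similarity to R42A/R93A will not define a lipid defect, because that reference also lacks MT1-MMP association. Such a ranking would favour variants like R93A, which largely retains lipid binding but loses association and recruitment. It would overlook variants like R42A, which has no detectable lipid binding but still associates with MT1-MMP and mostly reaches endosomes.

Both single mutants will therefore be added as references. Enrichment will be analysed as a continuous measure at matched TKS5 and MT1-MMP expression. Every variant, including those that localise almost normally, will undergo lipid-strip testing and MT1-MMP co-immunoprecipitation as full-length protein and isolated domain.

Variants losing only lipid binding will be annotated as lipid-selective and forwarded. Those losing only association will be annotated as partner-selective, without implying direct contact. Those losing both will receive folding checks, and their mislocalisation will remain unassigned. Imaging alone will support only the label "recruitment impaired."

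Because strips are qualitative, forwarded candidates will be confirmed on liposomes. Localisation findings will be stated as applying to cells overexpressing MT1-MMP.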